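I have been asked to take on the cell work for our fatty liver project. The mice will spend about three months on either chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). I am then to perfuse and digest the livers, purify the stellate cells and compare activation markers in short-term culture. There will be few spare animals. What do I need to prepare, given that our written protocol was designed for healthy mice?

My instinct is to trust good sterile technique, but that would put three months of feeding at risk. Antibiotic-free CDAHFD preparations are consistently contaminated with bacteria under the very precautions that keep chow preparations clean. Antibiotics during isolation reduce this, so the buffers are my main job.

I will still filter-sterilize the enzymes and sterilize the perfusion line. The opening EGTA perfusion stays antibiotic-free. After that, the digestion, wash, gradient, staining and sorting buffers each get penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. It isn't established that all five need them, but I will cover all five.

My chow controls get identical additions. I can't assume the drugs leave stellate cells unaffected, and I don't want to mistake a drug effect for a diet effect. Some bacteria may survive, so I will examine the final suspension and look at the cultures every day.

Where do they come from? That is unsettled. These livers hold more bacterial DNA than chow livers, which might mean bacteria arrive from the gut. Equally, the DNA might be from dead organisms, with live ones entering during a procedure that uses extra enzyme. Liver 16S qPCR wouldn't decide it.

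The problem is known in male C57BL/6 mice at a single facility, so ours could differ. To drop the drugs, I would first isolate without them from several mice per diet. I would aseptically tie off and remove a small lobe before perfusion, plate its homogenate, outlet enzyme buffer and a saline handling blank on blood agar, and follow antibiotic-free cultures microscopically for a week. Only clean plates and cells throughout would justify omission, with identical precautions and continued monitoring.

I have no animals for that, so the antibiotics go in from mouse one.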